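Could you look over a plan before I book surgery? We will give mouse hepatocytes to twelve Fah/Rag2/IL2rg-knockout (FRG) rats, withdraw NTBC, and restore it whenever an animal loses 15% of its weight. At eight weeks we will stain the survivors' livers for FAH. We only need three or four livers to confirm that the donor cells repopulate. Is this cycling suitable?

FAH-positive patches arise because NTBC withdrawal injures host hepatocytes while donor cells survive and expand. Cycling by weight becomes a problem when rats must carry human grafts for months: most die within five months, which is why those experiments call for retrorsine and scheduled low-dose NTBC.

Your donors are mice and your endpoint is eight weeks, and for that a 15% trigger is workable. Expect to lose about half, leaving roughly six livers, which covers your needs. Weigh daily, keep your humane rescue criteria in place, and book the surgery as planned.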